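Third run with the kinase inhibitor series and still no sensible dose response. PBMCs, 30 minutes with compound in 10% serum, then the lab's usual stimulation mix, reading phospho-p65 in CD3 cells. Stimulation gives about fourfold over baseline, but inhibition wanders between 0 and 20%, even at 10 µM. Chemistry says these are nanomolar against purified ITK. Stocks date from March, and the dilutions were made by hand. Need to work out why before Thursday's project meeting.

The first thing to check is what's in our stimulation mix. If it contains PMA, with or without ionomycin, that very likely explains all three runs. ITK acts through PLCγ1 to generate diacylglycerol and calcium signals, and PMA mimics diacylglycerol downstream, so even complete inhibition would barely affect phospho-p65. Dropping ionomycin wouldn't help, because PMA alone activates NF-κB through PKC in essentially all T cells.

Before Thursday, I'll do the following:

1. I'll stimulate through the TCR without PMA, coating cells on ice with anti-CD3 and anti-CD28 at about 5 µg/mL each, then crosslinking at 37°C with compound present throughout. Phospho-PLCγ1 Y783 at 2 to 5 minutes or calcium flux will report ITK more directly than p65.
2. I'll run two compounds at 1 and 10 µM against both stimuli, with 100 nM dasatinib as a control for blocking TCR signaling. Inhibition of only the TCR response would confirm the bypass.
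3. If dasatinib works but ours don't, I'll compare 1% with 10% serum and extend preincubation to two hours, to test for protein binding or slow entry. I'll also ask chemistry about their ATP concentration, since cellular ATP can greatly reduce potency.
4. I'll make fresh dilutions at constant DMSO, requesting LC-MS on the March stocks only if inhibition stays flat. Hand pipetting is unlikely to erase a whole series' activity.

If the mix contains PMA and the rerun isn't ready, I'll report that cellular ITK potency remains untested and present the revised assay.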